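In expansion microscopy, the liquid used to dilute an NHS ester counterstain can change which structures you see. In expanded red cells infected with Plasmodium falciparum, DyLight 488 NHS ester in plain PBS highlights protein-dense structures such as rhoptries and the centriolar plaque. The same dye in PBS with 3% bovine serum albumin (BSA) outlines the red cell membrane, the parasite plasma membrane and the nuclear membrane. Because NHS esters react with amines, the usual approach is to keep BSA out of the dye solution, but here that costs you the clearer outlines. Keep this in mind whenever you rely on a general protein stain to count crowded nuclei or to place a signal inside or outside a boundary. Why BSA has this effect, and what the dye labels at the membranes, is unknown, so do not read the signal as lipid-specific.

1. Choose the diluent for the structure you need. Use 3% BSA/PBS for membrane outlines and plain PBS for dense organelles. If you need both, stain separate gel pieces.

2. For outlines, dilute DyLight 488 NHS ester to 10 µg/mL in 3% BSA/PBS, together with the secondary antibodies and DAPI. Stain the expanded, blocked gel for 2.5 hours at room temperature in the dark. Put the BSA in the dye solution itself, because gels blocked in BSA and then stained in plain PBS still show the protein-dense pattern.

3. Record the diluent with every image, and keep it the same across samples you intend to compare.

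4. To segment crowded nuclei, you can subtract the BSA-diluted NHS channel from DAPI, build 3D surfaces with an automatic threshold and inspect them by eye. This is workable in segmented schizonts, but it is not known to be better than DAPI alone. Try a few cells both ways, and keep subtraction only if it matches manual counts better without eroding the nuclei.

The outlines appear in asexual blood stages fixed in 4% formaldehyde, from dividing to fully segmented schizonts. For another species, life stage, NHS dye or fixative, do not assume either that the effect carries over or that the diluent makes no difference. Stain two pieces of one blocked gel with 10 µg/mL dye, one in PBS and one in 3% BSA/PBS, and image them with matched settings. If the cell and nuclear rims are clearer with BSA, use it for your boundary images.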